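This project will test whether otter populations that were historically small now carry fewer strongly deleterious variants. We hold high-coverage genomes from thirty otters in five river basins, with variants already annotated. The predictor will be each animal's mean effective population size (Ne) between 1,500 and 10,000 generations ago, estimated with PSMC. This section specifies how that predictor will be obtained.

The natural first choice would be one interval pattern for all otters, perhaps with the first interval split to guard against false recent peaks. However, splitting can remove a peak in one genome and create one in another of the same species. A single inflated interval could dominate an animal's mean and distort the regression. We will therefore choose patterns individually, before examining variant counts.

1. Each genome will be fitted with `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with other settings fixed. The unsplit fit is essential because both split fits could carry the same error.

2. We will overlay the fits and score recent intervals as Ne divided by the larger adjacent Ne. An isolated spike that is absent from any one fit will be considered a probable artifact.

3. Each otter will receive the pattern whose worst spike is smallest, or the unsplit pattern if all are clean. The score has no validated threshold. Neither rises across several intervals nor agreement with our hypothesis will affect selection.

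4. We will verify that older history matches across patterns and that selected curves are similar within basins, then bootstrap each genome under its own pattern. If a spike within our window survives all three fits, that animal's predictor will be marked unresolved.

5. Recent differences between animals will be claimed only if they also appear under a shared pattern. We will publish the rule and the assignments, with unselected curves in a supplement.

6. We will report the mutation rate and generation time. These only rescale the axes and cannot remove spikes, although a rate twice too high would halve all dates and misplace our window.

Support for this approach is limited to one species with an unknown true history, and the smoothest fit may be wrong. We will cross-check younger estimates with SMC++ and draw nothing from PSMC within roughly the last thousand generations.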